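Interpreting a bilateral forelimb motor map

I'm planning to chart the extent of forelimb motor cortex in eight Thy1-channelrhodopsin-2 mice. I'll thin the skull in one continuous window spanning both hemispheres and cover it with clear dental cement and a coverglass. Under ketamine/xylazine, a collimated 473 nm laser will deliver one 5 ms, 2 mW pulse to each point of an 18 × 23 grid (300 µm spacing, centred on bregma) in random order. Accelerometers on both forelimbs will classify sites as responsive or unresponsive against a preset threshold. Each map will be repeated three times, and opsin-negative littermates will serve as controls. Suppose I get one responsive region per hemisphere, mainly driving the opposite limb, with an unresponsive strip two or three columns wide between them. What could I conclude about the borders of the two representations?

The obvious reading is that each hemisphere has a contralateral forelimb representation whose medial border lies at the edge of the silent strip.

However, that strip is roughly 0.6–0.9 mm wide and lies over the sagittal suture and superior sagittal sinus. Blood strongly absorbs 473 nm light, and the cortex here curves down into the fissure. A fixed 2 mW pulse could fail across much of this width whatever the underlying tissue controls. Repeated maps would reproduce the gap, and opsin-negative mice cannot test for it. Forelimb cortex may well stop short of the midline, but scattered light and activation of dendrites and axons can spread responses medially until the sinus cuts them off.

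Overlay the maps on a vessel image and measure thresholds at several powers near the edge. Use intracortical microstimulation if the medial limit matters.

You can report two mainly contralateral regions, with front, rear and lateral borders defined for this stimulus and anaesthetic, provided they fall inside the window. Their medial borders remain undetermined.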